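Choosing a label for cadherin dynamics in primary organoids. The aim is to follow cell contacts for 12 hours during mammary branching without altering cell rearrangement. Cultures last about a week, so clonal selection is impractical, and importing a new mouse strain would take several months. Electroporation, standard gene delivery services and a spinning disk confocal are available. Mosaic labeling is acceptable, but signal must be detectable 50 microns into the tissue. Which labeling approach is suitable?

I would use a lentivirus expressing full-length E-cadherin with C-terminal mNeonGreen from a modest promoter such as PGK. It gives stable mosaic labeling within your week, without selection. Keep expression low, because extra cadherin can alter rearrangement, and avoid ectodomain deletions, which can act as dominant negatives.

1. Order concentrated virus, ideally at least 10^8 transducing units per mL, and allow a few weeks for production. Get a membrane fluorophore virus as a control.
2. Infect small, freshly isolated fragments before embedding, since Matrigel limits access. Try multiplicities of roughly 2, 5 and 10 in low-attachment wells for several hours to overnight, aiming for 10 to 30% labeled cells so that most carry one copy.
3. Embed close to a glass bottom and induce branching as usual, for example with 2.5 nM FGF2. Image around days 4 to 6.
4. Use a 30x or 40x silicone objective, or 40x water with an immersion supply. Start with 2 micron steps every 10 minutes and 100 to 300 ms exposures. Check signal at 50 microns, and bin before raising laser power.
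5. Compare cell speed, neighbor exchange and tip occupancy with the membrane control, and branching with unimaged organoids. Use only the brightness range in which behavior is normal.

Intact fragments tend to be infected mainly in the outer myoepithelial layer. If luminal labeling is poor, dissociate further, infect and reaggregate overnight.

Adenovirus is a good alternative when you need expression within a day or two, although levels are often higher and less even. Electroporated CRISPR knock-in preserves native regulation, but efficiency is usually low in primary cells. If a nearby lab already keeps an E-cadherin fluorescent knock-in mouse, ask for fresh glands shipped cold overnight, which gives you endogenous labeling without importing animals. Should cadherin prove too dim at depth, add a red membrane marker to follow contacts and sample the cadherin channel less often with longer exposures.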